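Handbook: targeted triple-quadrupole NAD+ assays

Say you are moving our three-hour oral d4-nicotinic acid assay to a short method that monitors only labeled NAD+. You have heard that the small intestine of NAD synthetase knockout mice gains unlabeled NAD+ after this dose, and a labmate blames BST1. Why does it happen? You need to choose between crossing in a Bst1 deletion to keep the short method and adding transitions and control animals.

The cause is unsettled. In vitro, BST1 replaces the base of nicotinic acid riboside (NAR) with nicotinamide to give nicotinamide riboside (NR), rapidly only when NAR is abundant. Knockout labeling fits that reaction, but a different enzyme or slower NAD+ consumption could also explain the rise. Choose the extra transitions and controls, which work under any of these explanations.

1. Include saline animals of every genotype, because an unlabeled gain is visible only against a baseline.
2. Monitor NAD+ from M+0 through M+4 and correct for natural abundance, since labeled channels alone miss the knockout response.
3. Calibrate to amount per tissue mass, because isotope percentages do not show pool size.
4. Add NAR, NR and nicotinamide to assess the route. Increases in labeled NAR and unlabeled NR, without label in nicotinamide, favor exchange.
5. Reserve the cross for testing mechanism. Assigning the rise to BST1 requires that it vanish in double knockouts.
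6. Subtract saline means from dosed means for unlabeled, labeled and total NAD+, with confidence intervals. Report the total difference as the response.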